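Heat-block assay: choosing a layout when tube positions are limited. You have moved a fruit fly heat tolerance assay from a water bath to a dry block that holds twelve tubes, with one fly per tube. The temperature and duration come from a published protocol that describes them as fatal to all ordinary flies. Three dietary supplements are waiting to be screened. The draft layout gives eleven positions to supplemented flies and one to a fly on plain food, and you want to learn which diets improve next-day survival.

A quick reading of this layout would credit every living fly to its diet, even if all three supplements were useless. The published exposure may have been tried on a single fly, and your block heats differently from a bath. If half of ordinary flies can survive it, your lone control still dies in half of all runs, usually beside five or six apparent rescues.

1. Trace the claim. Find n, the number of untreated flies tested under comparable conditions. If all died, survival could still be as high as 1 − 0.05^(1/n), the one-sided 95% limit. This is 95% for one fly and 10% for thirty. If n is missing, the baseline is unverified, and adding a degree does not verify it.

2. Budget for controls that live, which matters most. Estimate their survival with plain-food runs in your block, or try several plausible rates. For 80% power at two-sided 5% significance, each group needs about 16p(1 − p)/d² + 2/d flies, where p is the mean of the two survival rates and d is their difference. Separating 90% from 50% takes about 26 each, with both groups represented in every run.

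3. If only one run is possible, test one supplement. Randomize six flies to it and six to plain food. This minimum reveals only very large effects.

4. Compare flies heated together, using Fisher's exact test. If you have already used the draft layout, report the counts as unable to show whether the diets help. Rely on a historical baseline only if the conclusion holds at its upper limit.

5. Score a preselected injury measure, such as fertility, in both groups. A walking fly may still be damaged.

Consider fewer controls only after many recent ones have consistently died in this block.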